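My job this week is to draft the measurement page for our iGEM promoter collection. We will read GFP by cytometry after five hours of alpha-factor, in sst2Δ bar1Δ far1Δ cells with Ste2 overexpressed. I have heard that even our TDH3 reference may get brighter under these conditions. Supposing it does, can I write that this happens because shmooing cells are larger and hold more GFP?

I can offer that as the leading explanation, but a bare "because" claims too much. What I can state outright is that alpha-factor raises GFP per cell from constitutive promoters in this background, up to roughly fourfold at five hours, and that the increase depends on dose and on Ste12. Shmooing could simply be happening alongside slower dilution of GFP or a cell-wide increase in expression.

The practical advice on the page is unaffected. Raw ratios can flatter a weak promoter or mask a repressed one, so TDH3 has to accompany every condition. If it rises, I'll subtract treatment-matched autofluorescence, try dividing each cell's signal by SSC-A, and check whether the TDH3 treated-to-untreated ratio comes back near one. Failing that, I'll try dividing each promoter's raw fold change by that of TDH3. The page will show raw and corrected numbers.

The sentence I'll use is: "Pheromone increases GFP per cell even from constitutive promoters in this strain, most plausibly through changes in cell size and shape."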